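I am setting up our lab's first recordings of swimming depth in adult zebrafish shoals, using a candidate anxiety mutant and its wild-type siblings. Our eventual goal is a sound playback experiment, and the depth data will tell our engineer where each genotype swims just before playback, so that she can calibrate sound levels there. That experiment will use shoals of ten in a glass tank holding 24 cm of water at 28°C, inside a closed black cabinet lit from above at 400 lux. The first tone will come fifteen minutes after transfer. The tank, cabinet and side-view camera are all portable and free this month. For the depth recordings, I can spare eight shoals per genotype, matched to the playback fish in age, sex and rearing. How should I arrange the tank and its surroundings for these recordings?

My first thought is to use the playback setup itself, but I should check whether it could mislead the engineer.

Netting and an unfamiliar tank send zebrafish downward, and an anxious mutant might still be recovering at fifteen minutes. Overhead light at 400 lux could also push fish deeper, while black surroundings and reflections in the glass might affect the genotypes differently. Those effects would trouble me if I wanted undisturbed depth preference. But the playback fish will experience all of them, and the engineer needs to know where they end up as a result. Dimmer light or longer habituation could give her the wrong depths.

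Could filming itself change anything? An added backlight or pale backdrop might, but a camera using the existing illumination gives me little concern. The lamp could warm the closed cabinet, although it will do so for just as long before the first tone. Borrowing the equipment is no obstacle, since it is free and portable, and the fish are already matched in age, sex and rearing.

None of this gives me a reason to depart from the real conditions. I would use the actual glass tank, with 24 cm of water at 28°C, inside the closed black cabinet lit from above at 400 lux, standing where playback will take place. I would transfer shoals of ten exactly as planned for that experiment, interleave the genotypes, and film from the side through the fifteen-minute mark. The engineer should get each genotype's depth distribution over the last minute or two, with the variation among its eight shoals.

I expect the mutants may swim lower, though that is only a guess for a candidate line. I am confident that this arrangement measures the depths she needs, whichever way they fall.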